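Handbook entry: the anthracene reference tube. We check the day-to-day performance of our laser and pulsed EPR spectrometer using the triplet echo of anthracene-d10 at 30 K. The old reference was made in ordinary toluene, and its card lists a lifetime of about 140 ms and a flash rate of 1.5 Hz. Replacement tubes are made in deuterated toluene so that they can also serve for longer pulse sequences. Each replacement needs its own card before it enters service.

A 140 ms lifetime means decay at only about 7 s⁻¹, slow enough for the glass to matter. Deuterating the solvent may remove around 1 s⁻¹, although the solute has no C–H bonds, so do not copy the old card.

1. Provisionally multiply the lifetime by 1.3 to 1.4, giving up to 200 ms. This allowance has little evidence behind it and serves only for planning.
2. Calculate f ≤ 1/[τ ln(1/r)] for a surviving fraction r. Keeping survival below 1% requires about 1 Hz or less.
3. At 0.5 Hz, record the echo at delays extending to at least 1 s, to cover five expected lifetimes.
4. Fit the slow, absorptive decay separately, because the early change reflects loss of spin polarization. The slow component gives the lifetime if spin–lattice relaxation is much faster.
5. Reset the rate from that fit, then halve it. An unchanged lifetime and signal per shot confirm adequate recovery.
6. Write the measured lifetime, temperature, solvent and isotopic composition on the card, since the value belongs to those conditions.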